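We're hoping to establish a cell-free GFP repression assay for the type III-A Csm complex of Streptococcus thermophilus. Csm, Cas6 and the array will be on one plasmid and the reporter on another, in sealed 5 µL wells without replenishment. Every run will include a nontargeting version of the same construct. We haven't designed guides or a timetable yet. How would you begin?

Making so many subunits could drain GFP production, but your nontargeting construct accounts for that cost.

Your effector has to assemble inside the reaction that tests it, which invites giving it a head start. Any such lead also moves the measurement into older mix, and whether that helps overall depends on the effector.

It helps type I-E Cascade, yet can erase repression by Ligilactobacillus salivarius Csm. Since the mechanism is unknown, I can only suspect that your complex behaves like the latter. If it does, pre-expression would make a working system look useless.

Begin with all plasmids added together, trying 1 nM effector and 0.5 nM reporter, and read immediately for 16 hours. Include several targets early in the transcript, as there are hints that late ones can conceal activity. Once a guide works, you can settle the timing by comparing simultaneous addition with three hours of pre-expression, each against its own nontargeting control. Keep the simultaneous start unless that comparison favours the delay.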